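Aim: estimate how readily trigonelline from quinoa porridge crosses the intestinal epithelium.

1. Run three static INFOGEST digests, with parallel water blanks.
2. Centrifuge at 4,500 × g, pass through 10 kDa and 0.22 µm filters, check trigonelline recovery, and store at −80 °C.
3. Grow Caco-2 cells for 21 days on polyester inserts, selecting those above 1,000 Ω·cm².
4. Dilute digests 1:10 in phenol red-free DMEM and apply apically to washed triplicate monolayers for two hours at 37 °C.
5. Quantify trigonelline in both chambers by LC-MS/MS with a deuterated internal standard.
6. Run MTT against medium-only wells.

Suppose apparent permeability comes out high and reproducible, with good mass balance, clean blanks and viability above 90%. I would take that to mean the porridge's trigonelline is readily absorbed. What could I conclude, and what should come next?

Trigonelline is small, very water-soluble and fairly stable, so it should remain in the digest supernatant and pass both filters. Your recovery check covers losses there. The deuterated standard handles ion suppression, clean blanks argue against a contribution from enzymes or medium, and good mass balance makes substantial metabolism or binding to plastic unlikely. I would therefore trust that the compound in the lower chamber came from the porridge.

What remains uncertain is how it got there. As a permanently charged zwitterion, trigonelline should diffuse poorly through membranes, so rapid passage suggests either a transporter or a route between the cells. The 10 kDa filter removes most digestive enzymes, but bile salts, fatty acids and some quinoa saponins can pass through. Even after tenfold dilution, bile salts could be present at up to roughly 1 mM, and this mixture could loosen tight junctions or permeabilise membranes during two hours of contact, though some labs find such damage with similarly prepared digests and others do not.

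Your controls would not detect that. The resistance threshold describes the monolayers before exposure, while MTT measures metabolic activity, which can remain normal in a leaky cell layer. Mass balance is equally good whichever route the compound takes, and a consistent leak gives reproducible numbers. The water digests contain no trigonelline to leak and no quinoa saponins, so their cleanliness says nothing about the barrier.

You could conclude that trigonelline survives digestion and crosses digest-treated monolayers, but calling it readily absorbed risks mistaking barrier damage for permeability. I am confident that the design cannot separate these explanations, though unsure whether damage actually occurs. I would repeat the transport step with two additions. First, monitor integrity during exposure, using Lucifer yellow flux and resistance before and after, in porridge, blank-digest and medium-only wells. Second, run pure trigonelline at the same concentration in medium. If the barrier holds and both preparations cross quickly, ready absorption becomes a reasonable prediction. If trigonelline flux rises along with dye leakage, the high value is probably an artefact.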